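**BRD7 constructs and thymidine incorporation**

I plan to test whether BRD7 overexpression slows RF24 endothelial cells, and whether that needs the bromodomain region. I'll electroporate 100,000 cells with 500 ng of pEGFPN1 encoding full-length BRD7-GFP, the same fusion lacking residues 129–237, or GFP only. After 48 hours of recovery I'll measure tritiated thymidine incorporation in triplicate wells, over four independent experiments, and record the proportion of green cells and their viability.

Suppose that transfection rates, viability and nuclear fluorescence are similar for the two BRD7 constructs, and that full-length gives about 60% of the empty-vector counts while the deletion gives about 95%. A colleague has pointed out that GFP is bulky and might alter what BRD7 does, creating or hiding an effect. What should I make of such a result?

For GFP to explain this pattern, it would have to create an inhibitory activity that also depends on residues 129–237, which is unlikely. Both fusions carry the same tag in the same position and reach similar nuclear levels, yet the deletion behaves almost like GFP alone. Nor has the tag hidden the full-length effect, since you can see it. Matched transfection and viability also argue against differences in delivery or cell death.

If it is consistent across your four experiments, take the result at face value. BRD7 overexpression reduces thymidine incorporation in RF24 cultures by about 40%, consistent with slower proliferation, and this effect requires the bromodomain-containing region.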